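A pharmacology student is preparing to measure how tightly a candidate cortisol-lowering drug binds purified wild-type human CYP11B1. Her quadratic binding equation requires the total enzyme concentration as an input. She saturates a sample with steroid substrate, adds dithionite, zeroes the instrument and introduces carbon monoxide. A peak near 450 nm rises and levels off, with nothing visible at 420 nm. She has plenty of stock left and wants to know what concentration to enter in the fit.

**Question 1. How does her signal arise, and what does it count?**

The signal appears when dithionite reduces ferric heme and CO binds the resulting ferrous iron. It therefore counts only molecules that were reduced. With CYP11B1, reduction is partial despite saturating substrate, and the CO complex is also unstable. Zeroing on the sample subtracts away the enzyme left behind. Neither the plateau nor the missing 420 nm peak shows that everything was counted. Her estimate is probably low, and there is no established correction factor.

**Question 2. How can she measure the stock without reducing it?**

She should dilute it to about 1 µM in room-temperature 50 mM potassium phosphate, pH 7.4, containing 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Against a matched blank without protein, unliganded enzyme should peak near 417.5 nm. She then adds 11-deoxycorticosterone to 400 µM from concentrated DMSO stock. The peak should move to about 392 nm and stay unchanged with further steroid. A leftover shoulder calls for checking for imidazole or another competing ligand. In a 1 cm cell:

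Stock (µM) = A393 × dilution factor / 0.096.

This uses a general P450 coefficient and may include inactive heme, so purity and a clean shift matter.

**Question 3. How can she obtain a trustworthy CO value as well?**

She should treat a fresh dilution with 5 mM Cymal-5 and omit the steroid. This detergent allows wild-type CYP11B1 to convert completely. She adds a few grains of fresh dithionite, saves the spectrum, bubbles CO gently and scans until the 448 nm peak is greatest. The absolute spectrum must show no remaining 392 nm peak. Subtracting the saved scan then gives:

Stock (µM) = (ΔA450 − ΔA490) × dilution factor / 0.091.

She compares both estimates. If reduction remains partial or inactive P420 accumulates at 420 nm, the CO figure is only a minimum and she enters the ferric value. Her drug titrations should contain no Cymal-5, which may occupy the active site.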